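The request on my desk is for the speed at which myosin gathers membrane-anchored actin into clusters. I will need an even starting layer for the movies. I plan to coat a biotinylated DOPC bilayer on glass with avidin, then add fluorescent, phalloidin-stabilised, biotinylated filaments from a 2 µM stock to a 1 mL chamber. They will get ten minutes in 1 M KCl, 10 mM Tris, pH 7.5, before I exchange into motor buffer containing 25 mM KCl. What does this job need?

My clustering speeds depend on having a network, so the loading buffer has to change. On avidin-coated bilayers at pH 7.5, biotinylated actin barely attaches in ten minutes at 1 M KCl, whereas 50 mM gives a dense layer within minutes. I could have ended up blaming the myosin for an empty movie. The 1 M buffer belongs with native streptavidin, and neutravidin would accept either concentration.

I will therefore dilute the stock tenfold in 50 mM KCl, 10 mM Tris, pH 7.5, add 200 µL through a cut tip and wait ten minutes. I will repeat that until the density levels off, typically after two to five additions, and rinse with 5–10 mL of the same buffer.

Loading directly in motor buffer would save a step, but I would first have to compare it with a chamber whose avidin I had blocked with free biotin. I will keep the exchange.

Attachment to avidin stays sensitive to salt after loading, so I will count filaments before and after that exchange, with no myosin present. If the count drops, I will try neutravidin. If it holds, I will add the motors and start filming.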